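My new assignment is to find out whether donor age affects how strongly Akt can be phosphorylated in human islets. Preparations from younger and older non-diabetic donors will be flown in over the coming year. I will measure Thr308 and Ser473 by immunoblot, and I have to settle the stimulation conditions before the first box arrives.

Most people would borrow the mouse protocol, starving the islets and pulsing them with hormone. But human islets often arrive resistant, possibly from handling stress, with mTOR/S6K1 continually inhibiting IRS proteins. I could mistake a rough journey for aging, and raising the dose might not overcome a block downstream of the receptor.

So I need an arm that releases this brake. Each preparation gets a night in CMRL-1066 with 10% serum and about 5 mM glucose. Batches of 150 islets in 1 mL then receive vehicle, 100 ng/mL IGF-1, the mTOR-damping sensitizer MSDC-0160, or both for 90 minutes at 37°C. I will try 10, 20 and 50 µM first and fix the lowest that clearly restores both sites.

After cold washing and lysis with phosphatase and protease inhibitors, I will express phospho-Akt/total Akt against each donor's vehicle and look for reduced phospho-S6/total S6. A rescue would show that Akt can still respond.

Labs disagree on this, so my pilot will keep the starve-and-pulse arm. If that works reliably, I can drop the sensitizer.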